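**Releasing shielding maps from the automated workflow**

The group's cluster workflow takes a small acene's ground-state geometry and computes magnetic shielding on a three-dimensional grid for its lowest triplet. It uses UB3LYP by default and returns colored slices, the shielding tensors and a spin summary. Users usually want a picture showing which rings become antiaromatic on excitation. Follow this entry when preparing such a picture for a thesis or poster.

1. Extract the orbital shielding 1 Å above each ring center and calculate NICS(1)zz = −σzz, taking z perpendicular to the plane. Colors alone can make weak deshielding look decisive.
2. Withhold judgment on rings near +10 ppm, even if the spin check passes. Expect UB3LYP to exceed full π-space CASSCF by about 10–30 ppm here. A grid shares the bias of the method behind it.
3. Recompute with state-optimized CASSCF-GIAO in Dalton, activating all valence π electrons and orbitals to include nondynamic correlation. Confirm the state from its symmetry and main configurations, because states can be misordered.
4. When that is too expensive, submit a UHF-GIAO job with the same coordinates and basis, since UHF tends to understate the antiaromaticity. Retain shared assignments. Caption rings with modest, oppositely signed values as probably nonaromatic, and show both numbers without presenting them as limits.
5. Inspect the recomputed isotropic map for borderline rings. Strong antiaromaticity produces a deshielded interior, with bond shielding weakened and displaced outward.
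6. Repeat these checks for each molecule instead of shifting the color scale. The discrepancy varies, and little is established for larger acenes or relaxed triplets.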